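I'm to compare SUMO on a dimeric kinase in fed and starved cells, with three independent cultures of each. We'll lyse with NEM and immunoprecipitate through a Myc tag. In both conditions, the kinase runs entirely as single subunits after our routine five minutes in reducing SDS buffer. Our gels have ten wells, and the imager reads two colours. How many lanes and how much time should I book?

The familiar danger is that proteases strip off SUMO after lysis, but the NEM takes care of that.

I pause longer over measuring a modification on a protein with a partner. Close contacts can shield a site from its probe, making something plentiful look rare. Dimers that withstand SDS can hide SUMO even on a blot where other antibodies find them. With one of those, I'd risk undercounting, and would need extra lanes to work out a prolonged incubation in 2× loading buffer.

But that requires the subunits to be together still when they reach the membrane. Mine separate completely during routine preparation, whether the cells are fed or starved, so no oligomer remains to conceal anything.

I'll book one gel and the usual two days. Six samples, a ladder, an untagged control and our usual SUMO-positive control make nine lanes. I'll heat for the normal five minutes and measure SUMO relative to Myc.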